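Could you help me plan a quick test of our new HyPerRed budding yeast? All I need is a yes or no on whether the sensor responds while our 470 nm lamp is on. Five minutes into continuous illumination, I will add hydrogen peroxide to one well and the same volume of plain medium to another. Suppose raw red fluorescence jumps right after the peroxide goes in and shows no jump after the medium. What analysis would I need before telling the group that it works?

A HyPerRed trace from illuminated yeast is shaped by two influences: peroxide brightens the sensor, while prolonged blue light dims it, probably through bleaching. When peroxide builds up gradually under continuous light, the dimming wins. The trace is flat for a couple of minutes and then sinks despite the rise. To follow that buildup, you would normalize each cell to its start and divide by the mean normalized signal of separate cells carrying the insensitive C199S probe, matched for time and intensity.

Your question, however, is only whether the sensor responds, and your evidence would be an upward jump tied to an addition. Fading cannot create that jump. The medium well covers the other obvious explanation, which is a disturbance from pipetting. The raw trace is therefore enough, and I would proceed as follows.

1. Let cells from one culture settle in two wells, and use the same lamp power, exposure and frame interval for both.
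2. Record through the first five minutes, so that you can see the trend leading up to the addition. A downward slope here does not spoil the test.
3. Add peroxide or medium with the same gentle technique, note the frame, and continue recording.
4. Confirm that the cells stayed in place and in focus, and extract their red fluorescence.
5. Plot the raw traces with the additions marked. Compare the frames just after each addition with those just before it.
6. Look for the pattern you describe, with a step up after peroxide and none after medium.

Keep the claim to the yes or no that you wanted, since the height of the step is not a concentration. You need no C199S strain for this test. If that pattern appears, show the group both plots and tell them that the sensor responds under illumination.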